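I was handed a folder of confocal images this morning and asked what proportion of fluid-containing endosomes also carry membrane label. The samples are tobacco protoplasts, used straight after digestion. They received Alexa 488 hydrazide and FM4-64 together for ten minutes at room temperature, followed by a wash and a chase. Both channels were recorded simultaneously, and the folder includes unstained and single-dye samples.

The main job is to score each Alexa-positive punctum for FM4-64, with thresholds set from the controls. The unstained samples will give me autofluorescence, and the single-dye samples will give me bleed-through.

Can I trust a ten-minute warm pulse? In intact plant cells I would hesitate, because the wall may hold one dye back longer than the other and leave early vesicles with a single label. There I would load both on ice for about 45 minutes before warming. But these are freshly digested protoplasts. With no wall to cross, both dyes meet the membrane essentially at once, so I can use the images as they are.

I will fix the thresholds, exclude damaged cells and the bright surface rim, and divide double-labelled puncta by all Alexa-positive puncta in each protoplast. Then I will report those fractions and their spread, keeping any intensity correlation separate. Alexa-only spots will get the ordinary check for faint signal near the detection limit. I see no reason to request new staining.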